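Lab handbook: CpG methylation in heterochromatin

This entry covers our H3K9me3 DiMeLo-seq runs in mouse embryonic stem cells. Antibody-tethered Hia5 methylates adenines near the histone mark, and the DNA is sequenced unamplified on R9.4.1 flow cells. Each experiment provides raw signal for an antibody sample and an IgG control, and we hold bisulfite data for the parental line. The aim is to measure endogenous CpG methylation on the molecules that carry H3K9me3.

The usual shortcut is to take both marks from Megalodon's all-context model, but on heavily adenine-methylated DNA its CpG calls can be little better than guesses. Nearby 6mA changes the current, possibly into patterns the network does not recognise. Step 2 is therefore the essential one.

1. **Prepare reads with Guppy's standard high-accuracy model and minimap2.** Keep the raw files, because the callers need both signal and alignments.
2. **Obtain CpG calls from Nanopolish or nanoHiMe.** For Nanopolish, `nanopolish index` precedes `nanopolish call-methylation`. Both tools use hidden Markov models that withstand 6mA, and modelling it explicitly brings almost no further CpG accuracy.
3. **Keep only confident calls.** The score is LLR = ln[P(signal | methylated) / P(signal | unmethylated)]. Methylated means 1.5 or above, and unmethylated means −1.5 or below. Intermediate scores are ambiguous and stay out of the denominator. Clustered CpGs receive one shared score.
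4. **Detect 6mA in windows of roughly 50 bp.** Shorter windows sacrifice accuracy. We prefer nanoHiMe, although it cannot locate single adenines. Megalodon's adenine probabilities, averaged per window, are an acceptable substitute.
5. **Tune the 6mA threshold against IgG.** An LLR of 32 is a stringent first setting for nanoHiMe. Across a range of settings, divide the antibody sample's fraction of positive windows in peaks by the control's. Choose one that suppresses background while retaining enough signal.
6. **Match the outputs by read identifier and position.** This puts both marks back on each molecule.
7. **Validate within and outside H3K9me3 domains separately.** Record correlation and mean signed difference against bisulfite, since unlabelled regions can mask local errors in either direction. Overall correlation should be roughly 0.8 at 10× and 0.9 at 30×.

This guidance rests on limited evidence and does not extend to R10, Dorado, Remora or CpG-specific neural models. Before substituting a caller, sequence amplified DNA that is untreated or treated with M.SssI, Hia5 or both, and see whether 6mA lowers its CpG accuracy.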